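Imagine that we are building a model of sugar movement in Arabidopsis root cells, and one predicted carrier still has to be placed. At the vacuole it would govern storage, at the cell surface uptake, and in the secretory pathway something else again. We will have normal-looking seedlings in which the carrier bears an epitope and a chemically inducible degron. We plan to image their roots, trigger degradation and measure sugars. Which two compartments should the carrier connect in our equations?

You will be tempted to pick the brightest membrane and point to the healthy seedlings as your justification. But cells can grow normally while a degron-tagged membrane protein appears somewhere it doesn't belong. Put the carrier on that membrane, and you will fit your sugar data to the wrong transport step.

We know of this behavior from one putative transporter in Toxoplasma. With a small tag it marks its destination. With mAID-3HA at the very same terminus, it piles up for a time near the nucleus and is only faintly visible at that destination. The observation is qualitative and unexplained, and it isn't established for plants or other degrons. So we find out for our carrier.

Start with a separate knock-in bearing just a small epitope. Put its roots beside untreated degron roots, and include a marker for the membrane you expect. Look at cells of the same developmental stage, because a protein's location can change normally with stage. Take a long exposure as well, or you may overlook a weak pool.

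Do the lines disagree? Then give the small tag the benefit of the doubt, all the more if its location makes sense of the depletion phenotype. If you are still uneasy, move the tag to another position.

Then ask the separate question of whether depletion is trustworthy. Untreated plants should have normal growth and shape, and the protein should be degraded efficiently. A degron-free copy should rescue the phenotype, and an independent knockdown should reproduce it. For the sugars, measure four groups: parental and degron seedlings, each with and without inducer. That keeps effects of the line apart from effects of the chemical.

Finally, write the equations. If both lines show one membrane, use it, knowing that two tagged proteins could share an artefact. If they differ, provisionally connect the compartments on either side of the small tag's membrane, and fit the model to the validated depletion data.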